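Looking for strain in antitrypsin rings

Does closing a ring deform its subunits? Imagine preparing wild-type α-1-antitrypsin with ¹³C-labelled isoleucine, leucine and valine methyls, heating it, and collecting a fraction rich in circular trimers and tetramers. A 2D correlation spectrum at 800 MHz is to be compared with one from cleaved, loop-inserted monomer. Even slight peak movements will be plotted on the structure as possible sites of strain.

The decisive choice is the bond at which the monomer is cleaved. Chymotrypsin breaks P1–P1′ and gives a spectrum nearly indistinguishable from that of the rings. Glu-C is tempting because antitrypsin does not trap it, but it breaks P5–P4, and its product shows two clusters of offsets, as large as a few tenths of a ppm, around the base of sheet A. Plotted on a structure, these look persuasively like strain, although they originate in the monomer. The shortened inserted strand is the leading explanation, with a contribution from the repositioned terminus still possible.

To prepare the monomer, combine 450 nmol of antitrypsin with 300 nmol of bovine chymotrypsin and hold at 37 °C overnight. Halt the reaction with protease inhibitors. Load onto an anion-exchange column in 20 mM Tris, pH 8.0, and elute with 0–1 M NaCl, discarding intact protein and covalent complex. Measure the purified monomer and the rings at 328 K in identical buffer.

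The discarded complex is the price of an interpretable map. Budget for it when expressing the labelled protein, and cleave with chymotrypsin.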